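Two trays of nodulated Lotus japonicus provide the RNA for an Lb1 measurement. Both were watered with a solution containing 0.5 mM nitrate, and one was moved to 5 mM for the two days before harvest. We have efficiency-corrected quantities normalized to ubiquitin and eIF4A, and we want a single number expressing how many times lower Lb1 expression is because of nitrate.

Let Z be expression without nitrate and T be expression after the high dose. The number we want is R = Z/T.

Neither tray supplies Z. Nodules form at 0.5 mM, but that dose can still remove a fraction f of the transcript, leaving the comparison tray at Z(1 − f). For the same endpoint T, it follows that:

apparent repression = Z(1 − f)/T = R × (1 − f).

For Lb1 after two days of exposure, f is roughly 0.6, so a true twentyfold repression would appear about eightfold. Normalization cannot remove this factor, because the transcript really has declined.

Since one ratio cannot determine both R and f, we must measure Z. Grow new inoculated plants on nitrogen-free medium, then give replicate groups 0, 0.5 or 5 mM KNO₃ for two days, alongside a matching KCl group. Harvest at one age. Calling the low-dose expression L, calculate R = Z/T and f = 1 − L/Z.

Whether continuous feeding gives the same f is unknown without a continuously fed group. Label the original trays' ratio as 0.5 versus 5 mM and leave it uncorrected.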